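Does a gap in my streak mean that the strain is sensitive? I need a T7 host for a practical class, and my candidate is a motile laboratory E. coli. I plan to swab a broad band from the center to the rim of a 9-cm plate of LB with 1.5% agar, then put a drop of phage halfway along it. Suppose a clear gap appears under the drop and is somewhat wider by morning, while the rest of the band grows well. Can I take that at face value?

Read the gap as local killing, and confirm susceptibility with the usual dilution spots on standard plates.

A widening clear area does need caution when a chemotactic front meets virulent phage in rich swim agar, at around 0.2–0.3%. There the flanks of the sector typically curve inward and rejoin, leaving a narrow infection that moves with the front. A small plate can end before that happens and give a false impression of lasting clearing.

Your plate contains 1.5% agar, which even motile E. coli cannot swim through. The band grows where you swab it, so there is no migrating front and there are no flanks to rejoin. Susceptibility is also a question that a standard plate answers well.

Here is the whole check.

1. Swab two bands from the same fresh culture onto separate plates, and let them dry.
2. Put 5 μl of phage on one and 5 μl of sterile phage buffer on the other. Let the drops soak in before moving the plates.
3. Spread a lawn of the candidate on a third plate, and spot 5 μl of each tenfold phage dilution onto it. Do the same with a known sensitive host if you have one.
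4. Incubate at 37 °C. Look after a few hours and again in the morning, because T7 plaques grow quickly and can merge.
5. Check that the buffer-treated band is unbroken, and look for separate plaques in the dilute spots. These show that the phage multiplies on your strain, which clearing by a concentrated drop alone does not establish.

If the control grows through and the dilutions give plaques, call the strain susceptible and use it for your class.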